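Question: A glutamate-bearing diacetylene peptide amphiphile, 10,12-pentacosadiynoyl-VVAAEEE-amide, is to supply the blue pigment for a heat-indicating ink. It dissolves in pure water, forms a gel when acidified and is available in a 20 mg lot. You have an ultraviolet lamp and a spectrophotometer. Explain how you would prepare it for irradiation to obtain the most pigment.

Model answer: Assembly precedes the reaction and can be driven to different degrees, which invites choosing the strongest. However, a harder push can disturb the very process it is meant to enable. In fly larvae carrying a heat-activated replication gene, a 37 °C pulse synchronizes nuclei worse than 35 °C, probably because they recover unevenly from the greater stress.

Acid is the corresponding push here. Gelling the sample would look like good preparation, but would sacrifice pigment. Suppressing this amphiphile's charge reduces polymerization, apparently because stronger association does not deliver the orientation that the monomers need. It reacts best at pH 7, while still easily pipetted, a value known from measurement and not from the analogy.

I would dissolve it at about 5 mM without added salt, adjust to pH 7 and omit gelation. Using small portions, I would compare pH 5, 7 and 9, recording spectra between 30 seconds and one hour of irradiation. I would then refine around the largest integrated absorbance from 400 to 700 nm.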